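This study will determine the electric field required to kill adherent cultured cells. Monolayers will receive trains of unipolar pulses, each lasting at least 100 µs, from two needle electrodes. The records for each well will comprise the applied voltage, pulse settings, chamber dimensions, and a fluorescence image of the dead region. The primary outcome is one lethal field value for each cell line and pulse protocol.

Wells will qualify for analysis only if pulsed without visible gas. Long pulses can insulate a narrow cathode with bubbles, making the computed field unreliable at either electrode. We will therefore start with a 1.2-mm cathode and a 0.5-mm anode, spaced 2.2 mm between centers, in well-buffered medium. Exposures that bubble will be repeated.

Propidium staining will take place at 2–4 hours. A next-day endpoint can overstate the threshold, because cell detachment and repopulation draw the border inward, where the field was higher.

The threshold will equal V × e(r). Here V is the applied voltage, and r runs from the anode center to the border, perpendicular to the line connecting the electrodes. The function e is the field per volt simulated for the actual chamber, 5 µm above its floor.

Because findings differ between laboratories and support for the cathode design is only qualitative, we will check heating and require consistent thresholds at two voltages. For each new line, separate wells stained at times through 24 hours will identify the largest lesion after resealing and fix the final endpoint.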